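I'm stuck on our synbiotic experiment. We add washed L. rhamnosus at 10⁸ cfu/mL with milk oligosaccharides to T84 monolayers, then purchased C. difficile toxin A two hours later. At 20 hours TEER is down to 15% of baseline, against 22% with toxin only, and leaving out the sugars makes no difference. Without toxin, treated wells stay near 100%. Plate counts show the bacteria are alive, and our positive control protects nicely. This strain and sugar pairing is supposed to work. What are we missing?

My best bet is too many bacteria. Overnight protection can peak near 10⁵ cfu/mL and vanish above 10⁷, perhaps partly because heavy inocula grow dense with or without sugars. Your 15% versus 22% may be noise, but overdosed monolayers can look healthy until challenged.

The optimum may vary by strain, so titrate tenfold from 10³ to 10⁸ under toxin, with and without sugars (about 5 mg/mL). Pick the dose where the combination most exceeds the summed separate effects, then confirm it. Record final counts and pH, but don't reject a dose for acidity. Protective cultures can reach pH 5, and neutralising may weaken protection.

If that fails, compare growth on your sugars, glucose and no sugar, since L. rhamnosus often uses human milk oligosaccharides poorly. If it can't use them, check your exact strain and sugar preparation, or try B. infantis. Then try longer pretreatment, use a toxin dose that halves TEER, and read at 2, 4, 6 and 8 hours to catch delayed damage. If none of that helps, the pairing probably doesn't protect in this model.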